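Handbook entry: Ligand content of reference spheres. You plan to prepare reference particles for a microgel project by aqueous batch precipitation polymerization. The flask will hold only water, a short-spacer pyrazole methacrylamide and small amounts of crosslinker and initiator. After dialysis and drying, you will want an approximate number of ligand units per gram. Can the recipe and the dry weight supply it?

They can. Short-spacer pyrazole methacrylamides exceed their feed share when batch copolymerized with N-vinylcaprolactam in water, which makes recipe-based loadings wrong. This flask contains no second main monomer to be left out, so the ordinary calculation applies.

1. Dry the dialyzed spheres to constant weight, because retained water would count as polymer.
2. Treat the solid as methacrylamide repeat units, since crosslinker and initiator fragments contribute little mass.
3. Calculate 1000/M, where M is the monomer's molar mass in grams per mole, and label the jar with that many millimoles per gram.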